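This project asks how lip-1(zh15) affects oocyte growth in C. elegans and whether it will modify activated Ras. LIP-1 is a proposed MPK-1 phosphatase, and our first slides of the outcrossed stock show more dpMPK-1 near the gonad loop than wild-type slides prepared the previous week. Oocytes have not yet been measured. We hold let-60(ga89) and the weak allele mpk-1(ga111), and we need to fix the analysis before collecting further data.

Genetic interactions will decide the direction. Loop staining cannot, because rskn-1 loss produces it while suppressing activated Ras and enhancing weak mpk-1. Published lip-1 staining cannot either, because labs disagree, for unknown reasons, even about zh15.

For the primary analysis, we will measure oocyte area blind in wild type, all three single mutants and both lip-1 doubles, at 20 and 25 °C. If lip-1 loss further shrinks ga89 oocytes and reduces the enlarged ga111 oocytes, LIP-1 inhibits this output. If it enlarges both, LIP-1 promotes it. Mixed results will be reported as unresolved.

For staining, we will prelabel each genotype with a different marker antibody, pool the gonads, and image one slide with exposure set on wild type. Early pachytene, midpachytene, loop and proximal oocytes will be scored separately. Early pachytene matters most, since precocious activation there is linked to Ras-driven small oocytes.

Reduced HTP-1 phosphorylation and pachytene nuclei persisting past the loop would support lower signaling. Our conclusion will cover oocyte growth only, as apoptosis may respond differently.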